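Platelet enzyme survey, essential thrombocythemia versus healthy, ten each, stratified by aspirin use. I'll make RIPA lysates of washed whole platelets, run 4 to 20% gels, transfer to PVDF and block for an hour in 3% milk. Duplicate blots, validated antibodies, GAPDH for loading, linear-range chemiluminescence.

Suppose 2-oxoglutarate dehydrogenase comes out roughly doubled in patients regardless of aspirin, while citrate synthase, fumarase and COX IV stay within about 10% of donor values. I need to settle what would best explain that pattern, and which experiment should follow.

If this result eventually proved misleading, I would look first at what happened before the gel, since duplicate blots and validated antibodies faithfully reproduce whatever is in the lysate. Leukocyte carryover could add mitochondrial protein unnoticed, but enough to double 2-oxoglutarate dehydrogenase (OGDH) should also raise citrate synthase, fumarase and COX IV. Likewise, a disease-related shift in GAPDH would move all four ratios together. Your three flat markers make both explanations unlikely.

The remaining blind spot is selective loss of OGDH during lysis. Platelets are rich in proteases, and a large subunit could be clipped while the other markers survive. However, donor samples would have to lose about half their OGDH consistently while patient samples were spared. That is improbable with cold, inhibitor-containing lysates prepared alike at matched platelet concentrations.

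The best explanation is a selective increase in OGDH protein, without a general increase in mitochondrial content relative to platelet protein, and not attributable to aspirin. It probably reflects altered production in megakaryocytes or altered turnover, though it doesn't yet establish greater flux. Next I would measure OGDH complex activity in fresh washed platelets, as 2-oxoglutarate- and CoA-dependent NADH formation normalised to citrate synthase, using mild detergent instead of RIPA. Blot DLST and DLD alongside, because extra E1 subunit need not mean more working complex. If activity rises, carbon-13 glutamine tracing will show whether intact platelets use that capacity.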